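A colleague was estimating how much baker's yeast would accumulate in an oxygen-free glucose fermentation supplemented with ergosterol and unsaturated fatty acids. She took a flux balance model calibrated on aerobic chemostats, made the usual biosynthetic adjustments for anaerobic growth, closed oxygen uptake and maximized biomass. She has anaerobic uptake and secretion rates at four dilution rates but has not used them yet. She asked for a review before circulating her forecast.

The forecast should wait until ATP maintenance has been refitted. That term is a residual, so an aerobic value carries any error in assumed respiratory efficiency into cells that are not respiring. In E. coli on glucose, the growth-associated and non-growth-associated costs sum to about 70 mmol/gDW/h in fast aerobic growth, but only about 20 anaerobically, where growth rate hardly matters. The aerobic values must be replaced in that organism. Yeast needs its own numbers, and even the E. coli findings vary between labs, so she should test for a gap herself.

For each anaerobic culture, she should keep oxygen closed, fix measured growth and succinate secretion, and use measured biomass composition if available. She should then find the maintenance flux at which minimum glucose uptake equals the observed rate. A line through those fluxes against growth rate, with both coefficients free, supplies the replacements. Its intercept bounds the maintenance reaction, and its slope sets ATP hydrolysis in the biomass reaction.

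Finally, she should compare both versions with ethanol rates withheld from fitting. Too much ethanol and too little biomass at fixed uptake would suggest inflated maintenance.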